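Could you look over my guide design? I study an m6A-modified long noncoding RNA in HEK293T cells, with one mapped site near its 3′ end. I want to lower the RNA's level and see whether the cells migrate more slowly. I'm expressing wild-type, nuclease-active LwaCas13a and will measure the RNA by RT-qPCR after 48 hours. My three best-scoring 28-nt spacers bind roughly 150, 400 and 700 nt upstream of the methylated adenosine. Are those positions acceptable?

Yes, go ahead with them. Distance from an m6A becomes critical when inactive LwaCas13a carries the ALKBH5 catalytic domain on a short linker. That editor seems to have so little reach that its spacer should cover the base to be demethylated. You are using the active nuclease to destroy the RNA, and cleavage does not depend on reaching the methyl group. Ordinary knockdown design applies.

Confirm that each spacer is the reverse complement of a unique, reasonably accessible stretch present in the isoforms you care about. Transfect the guides separately, with a non-targeting guide in parallel. At 48 hours, calculate remaining RNA as 2^(−ΔΔCt), relative to stable reference genes and the non-targeting sample. Check viability and RNA integrity too, since active Cas13 can cut bystander RNAs.

Take the two strongest guides into the migration assay and look for agreement between them. A shared effect would support a role for the transcript, although it would not tell you what the m6A itself does.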